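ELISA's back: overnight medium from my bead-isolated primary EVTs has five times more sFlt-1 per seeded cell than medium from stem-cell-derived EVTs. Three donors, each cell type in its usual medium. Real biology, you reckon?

Possibly, but I'd rule out syncytial carryover and culture differences first. EVTs do secrete sFlt-1, but syncytial fragments are rich in it and can keep releasing it overnight. They stain weakly for HLA-G and can come through if you used HLA-G beads on first-trimester villi.

- To test for carryover, stain the wells for SDC1, HLA-G and nuclei, looking for large multinucleated bodies, and assay the saved media for hCG. High hCG would be suggestive, though EVTs make some.
- The media could also explain it, through effects on secretion or ELISA recovery. Matrigel can retain sFlt-1, and VEGF or PlGF can interfere with some assays. Run unconditioned medium blanks, serial dilutions and spike recovery.
- Seeded cell number may mislead if attachment differs or the stem cells differentiated incompletely. Normalise to live, mononucleated HLA-G-positive cells at harvest.

Next time, inspect each eluate with Hoechst, since carryover probably varies. Split each primary prep, treating half as before. From the other half, remove the large fragments with a micropipette under a microscope, then wash thoroughly after attachment. Collect from both, alongside the stem-derived EVTs, using the same medium, matrix and interval. If cleanup removes most of the excess per attached cell, carryover is likely. If fragments persist, sort HLA-G-positive singlets, gating on size and DNA content, and inspect again. A gap that survives this in all three donors is one I'd believe.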